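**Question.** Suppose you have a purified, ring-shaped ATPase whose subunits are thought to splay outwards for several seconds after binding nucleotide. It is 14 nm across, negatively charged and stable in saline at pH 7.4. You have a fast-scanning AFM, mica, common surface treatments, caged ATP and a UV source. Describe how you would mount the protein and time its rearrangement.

**Model answer.** The subunits that must move are also the ones touching the support. Whenever a shape change requires breaking surface contacts, stronger adhesion can delay it, so the steadiest specimen may give the least faithful rate.

A positive coating would grip this ring well, but might make it seem slow. The channel P2X4 takes minutes and 1 mM ATP on poly-D-lysine, but seconds when weakly adsorbed, probably because the coating restrains it or captures nucleotide. For the ATPase this remains a suspicion.

I would therefore start with uncoated mica, pretreated for 30 minutes with 1 M KCl and rinsed. I would compare coated mica under the same buffer and uncaging conditions, where interference should appear as a delay. Using the loosest attachment that permits imaging, I would track the shifting rings, align them, and average about ten per time point.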